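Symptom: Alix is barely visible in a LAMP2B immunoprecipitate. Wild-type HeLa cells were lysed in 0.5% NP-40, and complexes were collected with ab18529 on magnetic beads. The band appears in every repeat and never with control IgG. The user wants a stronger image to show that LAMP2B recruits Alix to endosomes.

Possible cause: The Alix may belong to LAMP2A, an Alix-associated isoform that this antibody can also capture in substantial amounts. Loading more sample would simply strengthen a misassigned band.

Action: Probe the eluate with the LAMP2A antibody ab18528, since evidence for co-capture is limited and your lot needs checking. If it is positive, redo the precipitation in cells lacking only LAMP2A, verifying that their lysate still contains LAMP2B and Alix. A lost band indicates dependence on LAMP2A. Credit LAMP2B only if the band survives this knockout and vanishes when LAMP2B is removed.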